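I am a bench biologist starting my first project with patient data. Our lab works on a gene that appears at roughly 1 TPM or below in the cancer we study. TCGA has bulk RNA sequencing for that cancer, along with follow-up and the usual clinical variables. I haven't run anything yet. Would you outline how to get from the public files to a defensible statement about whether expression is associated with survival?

Build the project around analyzing the same patients twice, using separately processed expression values. When reads are scarce, annotation and read assignment may matter as much as real differences between tumors. Standard versions of such a gene can correlate at only around 0.4 and lead to different survival claims, which one download would never reveal.

1. From UCSC Xena, get GDC STAR, supplied as log2(TPM + 1), and legacy RSEM, supplied as log2(normalized count + 1). Take no further logarithm. If you use other portals, verify that they aren't serving copies of one quantification.
2. Write down which source is primary before you examine outcomes.
3. Link primary tumors by patient barcode, and by aliquot wherever identifiers permit. Retain only people found in both.
4. Measure agreement with Spearman and Pearson correlations and the proportion placed on the same side of the median. Unrelated values would give about 50%. Poor agreement means one source cannot stand in for the other, and no change of logarithm will restore the ranks.
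5. Within the retained patients, compute z = (x − mean)/SD for each source. This gives the hazard ratios a common unit.
6. Enter z as a continuous predictor in two Cox models with identical patients and covariates. Should a covariate violate proportional hazards, stratify on it in both.
7. Publish the two hazard ratios, their confidence intervals and the agreement figures, identifying each pipeline and release.

When direction and size are alike, you can say the association withstands the processing tested. Otherwise, stand by your primary estimate and describe it as processing-sensitive, whichever version has the smaller p-value. One significant result beside one nonsignificant result does not establish a statistical difference.

This advice rests on little evidence, and 1 TPM is only a rough guide. If step 4 shows close agreement, a sentence about the check will do. Replication still needs new patients, and any microarray cohort you choose must have a probe for your gene.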